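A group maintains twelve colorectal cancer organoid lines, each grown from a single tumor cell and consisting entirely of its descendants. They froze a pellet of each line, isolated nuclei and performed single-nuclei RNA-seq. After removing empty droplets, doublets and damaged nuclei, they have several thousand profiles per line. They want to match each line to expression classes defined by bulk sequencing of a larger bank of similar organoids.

The usual approach sums all nuclei, which can mislead when normal cells, recovered out of proportion to their bulk RNA contribution, shift the profile toward another class. For any gene, that sum is S = T + N, where T counts transcripts from neoplastic nuclei and N counts those from normal nuclei. These organoids contain only tumor cells, so N = 0 and S = T. Simply sum all raw counts per line, normalize to the reference and classify. Labs report mixed success in transferring bulk labels to nuclei, so check each call against class markers.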